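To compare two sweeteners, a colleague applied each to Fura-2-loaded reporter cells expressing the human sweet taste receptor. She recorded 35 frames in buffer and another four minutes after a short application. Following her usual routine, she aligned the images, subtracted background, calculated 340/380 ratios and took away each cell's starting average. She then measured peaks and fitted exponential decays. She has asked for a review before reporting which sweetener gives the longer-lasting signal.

The decay times need recalculating before the sweeteners are ranked. This routine treats the resting ratio as constant, yet Fura-2 can lose signal at different rates in its two channels. The resulting upward or downward creep would make a response seem to linger or end early, especially for the weaker sweetener. Adding an offset to the decay model would not solve this, because the error grows with time.

She should take each recording's field-averaged ratio and fit D(t) = a·exp(−bt) to the 35 buffer frames alone, leaving the sign of b free. The end of the run cannot serve as a second anchor, as the cells may not have finished recovering.

Projecting D over the full run will show whether the creep is trivial next to her weakest response. If so, her numbers can stand. Otherwise she should divide each original ratio trace by D(t)/D(0), recompute and subtract its baseline, and repeat the peak and decay measurements.

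I would accept the correction if the buffer period is quiet and cells that did not respond remain level throughout.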